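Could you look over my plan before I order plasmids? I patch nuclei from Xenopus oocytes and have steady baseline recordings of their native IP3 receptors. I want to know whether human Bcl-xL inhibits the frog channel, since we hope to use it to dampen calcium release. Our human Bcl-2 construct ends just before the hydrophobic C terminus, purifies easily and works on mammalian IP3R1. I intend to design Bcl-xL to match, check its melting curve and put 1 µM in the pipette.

Change the construct first. That hydrophobic end is the membrane anchor, and although purified Bcl-2 manages without it, Bcl-xL can lose its effect on IP3R1. With your design, you could mistake an inactive reagent for a species difference.

1. Order human Bcl-xL 1–233 with an N-terminal His6 tag, which can stay on. Keep the short version only for comparison.

2. Verify the tail by intact mass or isoelectric focusing. Soluble material from E. coli may be clipped yet still bind nickel and look normal by SDS-PAGE. If yours is, purify from inclusion bodies or use cell-free synthesis with nanodiscs.

3. Test activity on membranes, since anchorless protein can have an excellent melting curve and still fail. Mix dye-loaded liposomes with 100 nM Bax, 20 nM cBid or Bim, and about 8–500 nM Bcl-xL. Divide each release value by release without Bcl-xL. Expect intact protein to work at tens of nanomolar. The truncation may need 5–10 µM, so go that high before calling it inactive.

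4. Pick a submaximal IP3 concentration from your own baselines. A sensible starting point is 1 µM, with 200 nM free Ca²⁺ and 5 mM ATP. Saturating IP3 can hide inhibition. Also try about 100 nM, because whether Bcl-xL sensitizes the receptor remains disputed.

5. Measure open probability with vehicle, with 0.1, 0.3 and 1 µM full-length protein, and with the truncation. Include your purified Bcl-2 as the positive control, confirming that it works on frog channels.

6. Check specificity with full-length K87D Bcl-xL, which should leave opening near baseline. It is less stable and severalfold weaker against Bax, so first show that your batch still protects liposomes.

If full-length Bcl-xL and Bcl-2 inhibit while the truncation does not, the anchor is required in your system. The existing channel evidence is thin and covers one isoform, so let these controls decide the matter for Xenopus.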